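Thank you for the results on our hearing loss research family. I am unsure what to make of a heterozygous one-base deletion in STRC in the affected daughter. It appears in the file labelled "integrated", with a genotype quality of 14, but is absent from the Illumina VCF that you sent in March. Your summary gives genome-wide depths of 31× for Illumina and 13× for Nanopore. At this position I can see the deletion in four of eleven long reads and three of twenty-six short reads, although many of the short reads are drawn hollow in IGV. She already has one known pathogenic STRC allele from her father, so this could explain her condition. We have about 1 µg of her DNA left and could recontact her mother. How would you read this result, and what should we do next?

I would treat this as a plausible but unconfirmed second allele. A genotype quality of 14 is weak, and one-base deletions are a common Nanopore error, especially in homopolymers. The hollow reads have zero mapping quality because STRC has a nearly identical pseudogene, STRCP1. Their placement is ambiguous, so its absence in March does not exclude it.

The integrated file is not necessarily more reliable. Shallow Nanopore data, particularly R9, can worsen indel calls from good Illumina coverage, and although long reads help in duplicated genes, 13× may be too little. This varies between pipelines, so ask for both workflows' indel accuracy on a reference sample at these depths.

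The three short reads make a pure Nanopore artefact less likely, but the deletion could lie in either copy. Before using any DNA, we should check for a homopolymer and see whether the four long reads carry STRC-specific bases and, where they reach it, lack the paternal variant.

The deciding test is STRC-specific long-range PCR followed by nested Sanger sequencing in both directions, since ordinary PCR may amplify both copies. Optimise it on control DNA, then allow about 100 to 200 ng of hers.

Please do recontact her mother, as your consent permits, and test both parents. Maternal inheritance would support the variants being on opposite chromosomes. Check copy number by MLPA or droplet digital PCR too, because deletions and gene conversions are common here. If the paternal allele is a whole-gene deletion, a true second variant should appear in nearly all her STRC reads, making four of eleven suspicious.

Obtain accredited confirmation on a fresh sample before giving the family a diagnosis.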